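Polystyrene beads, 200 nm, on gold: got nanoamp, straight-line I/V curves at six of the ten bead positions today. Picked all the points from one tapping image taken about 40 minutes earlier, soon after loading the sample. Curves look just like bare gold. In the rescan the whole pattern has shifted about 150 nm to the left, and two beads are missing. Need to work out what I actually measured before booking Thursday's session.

I almost certainly measured bare gold at those six positions. Intact 200 nm polystyrene wouldn't pass nanoamps, and the 150 nm shift exceeds a bead's 100 nm radius, enough to miss it entirely. The whole pattern moving points to thermal drift after loading. The two missing beads were probably pushed away or picked up by the tip.

I can check today's data first:

- If the six came late in the sequence, that supports drift.
- If contact heights were saved, bead hits should sit about 200 nm above nearby gold.
- If the missing beads were among the six, displacement could explain those curves. Doubled features in the rescan would suggest pickup.

The other four could be bead hits or a dirty tip, so they don't count yet.

Thursday is worth booking, with an extra hour for settling:

- I'll fit a fresh tip and repeat images until drift is below about 2 nm/min.
- I'll rescan each bead just before measuring, land on its centre at a few nanonewtons, and image it afterwards.
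- I'll take gold curves before and after each bead to prove the tip conducts.

If beads still move, I'll switch to force mapping with current recording, or target the edge of a close-packed patch. A real hit should show full bead height and current at the noise floor.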